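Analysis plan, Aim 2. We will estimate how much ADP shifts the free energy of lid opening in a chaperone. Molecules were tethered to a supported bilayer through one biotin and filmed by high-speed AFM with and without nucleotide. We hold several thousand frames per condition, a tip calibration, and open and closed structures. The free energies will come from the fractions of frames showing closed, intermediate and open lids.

Because ΔG = −RT ln(p_open/p_closed), misassigned frames bias the answer directly. A tethered chaperone shifts between scan lines, and static templates can fit the resulting ragged outline at the lid's expense, even with our calibrated tip and restricted tilt. We will therefore proceed as follows.

1. We will cluster molecular dynamics snapshots spanning lid opening into states.
2. We will render at least a million clean and distorted image pairs, varying pose and tip. Crucially, every distorted line gets a fresh Gaussian displacement from the initial pose. Standard deviations will start at 0.9 nm laterally, 2.5° in tilt and 5° in-plane, increasing until simulations cover our roughest frames.
3. We will train a vision transformer to denoise and classify, minimizing 100 × mean squared error plus cross-entropy.
4. We will classify real frames, then orient only the assigned structure against each denoised image.

Before counting populations, we will merge states confused in distorted images from held-out trajectories. Experimental validation of this approach is thin, so we will check the populations against solution FRET.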